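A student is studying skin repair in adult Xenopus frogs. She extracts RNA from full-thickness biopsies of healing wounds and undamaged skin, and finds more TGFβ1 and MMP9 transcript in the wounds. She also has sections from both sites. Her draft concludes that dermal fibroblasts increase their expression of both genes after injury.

Question 1. What else could produce her result?

The wounds could contain more red cells. Frog erythrocytes are nucleated, like those of newts, which express growth factors and metalloproteases and accumulate in regenerating tissue. A biopsy pools their RNA with everything else, so the fibroblasts might not have changed.

Question 2. How should she distinguish the possibilities?

She should measure both targets in whole blood next to the biopsies. A positive result calls for purified erythrocytes, with the separation adjusted to frog cell size, purity inspected microscopically, and controls run without reverse transcriptase. Most importantly, she should locate the transcripts in wound sections by in situ hybridization, controlling for autofluorescence and noting whether labeled cells are erythrocytes inside vessels. A stained nucleus does not identify a fibroblast.

Question 3. What can she conclude today?

She can say that wound tissue is enriched for both transcripts, which may come from resident cells, accumulated blood cells or both. The erythrocyte evidence rests on one newt species and other laboratories' findings are mixed, so she must test whether it holds in frogs.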